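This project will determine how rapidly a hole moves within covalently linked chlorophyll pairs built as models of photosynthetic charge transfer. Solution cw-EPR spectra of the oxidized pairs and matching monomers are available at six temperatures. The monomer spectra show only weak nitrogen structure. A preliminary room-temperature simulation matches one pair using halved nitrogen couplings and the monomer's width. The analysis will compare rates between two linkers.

The preliminary match will not be taken to show negligible protons or fast-limit exchange, because narrowing from proton averaging may offset exchange broadening. Nitrogen-only simulations could therefore misjudge rates.

We will measure proton couplings by frozen-solution ENDOR, confirm that monomer and pair agree, and exchange the largest isotropic couplings alongside nitrogen. Each monomer's residual width will be refitted at every temperature with this model at negligible exchange, to avoid counting protons twice. With those widths fixed, only the rate will vary. Since supporting evidence is sparse, we will also report fits omitting protons.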